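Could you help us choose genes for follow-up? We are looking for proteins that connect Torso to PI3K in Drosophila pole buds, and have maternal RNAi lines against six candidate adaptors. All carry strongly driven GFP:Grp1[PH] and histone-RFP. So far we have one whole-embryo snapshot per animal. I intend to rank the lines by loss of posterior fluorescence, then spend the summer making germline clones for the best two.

That ranking could discard your best candidates. Even complete loss of Torso can leave this sensor bright at the poles, over a wider area, perhaps because it binds other lipids once PIP3 is scarce. Rank on individual buds at matched mitotic times.

1. Include wild type, control RNAi, torso mutants and high-PIP3 gcl mutants.
2. Film embryos glued posterior down at 60×, collecting 20 µm stacks at 1 µm spacing every 30 seconds.
3. Segment buds and nuclei in 3D. Take the shell between dilated and eroded bud masks as membrane, retaining pixels above 105% of perinuclear cytoplasm.
4. Divide its raw mean by that of the eroded bud without its nucleus, and average buds per embryo.
5. Plot the 300 seconds leading to cycle 10 metaphase.

First test torso mutants against wild type at metaphase by Mann–Whitney, since their decrease may be invisible shortly beforehand. This timing rests on limited evidence, so confirm it before trusting any negative. Choose the RNAi test times in a separate pilot. Advance candidates whose decrease survives other thresholds and is absent with a general membrane marker.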